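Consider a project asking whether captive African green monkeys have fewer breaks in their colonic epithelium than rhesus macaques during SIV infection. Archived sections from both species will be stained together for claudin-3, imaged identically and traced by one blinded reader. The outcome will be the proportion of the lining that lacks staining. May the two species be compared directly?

These data come from tracing the epithelium in 3–4 stitched composites per animal at 100×. Divide the length without claudin-3 by the total length and multiply by 100.

Trouble arises when species are ranked by colonic lipopolysaccharide or myeloperoxidase, since healthy green monkeys in at least one colony carry as much as some chronically infected rhesus. Neither stain enters this calculation, which records epithelial continuity in the same way for both species. Calculate one percentage per animal and compare the groups directly, as planned.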